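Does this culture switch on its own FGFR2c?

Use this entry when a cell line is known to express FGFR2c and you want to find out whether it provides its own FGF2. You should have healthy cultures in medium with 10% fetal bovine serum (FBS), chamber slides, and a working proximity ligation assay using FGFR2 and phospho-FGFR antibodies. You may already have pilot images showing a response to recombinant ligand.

1. **Keep your main wells in 10% FBS.** Customary overnight starvation can turn down FGF2 production and conceal a loop while the positive control still passes.
2. At 60–70% confluence, wash and refeed for 16 hours, switching only the comparison wells to 0.5% FBS. Always check both, because our evidence is sparse and other labs see some FGF loops continue without serum.
3. Finish each arm with 30 minutes of vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or both, including 5 µg/mL heparan sulfate. These test responsiveness and kinase dependence.
4. Fix for 30 minutes in 4% paraformaldehyde, run the assay, and score puncta per nucleus. Single-antibody controls define background.
5. Stain FGF2 in unstimulated wells of both arms. If starvation lowers it, a starved negative cannot be trusted.
6. Check whether full-serum signal survives washing and 30 minutes in low serum, since FBS may contain activators.
7. Identify the ligand with neutralizing anti-FGF2 against matched IgG, titrating from 25 µg/mL overnight in a species the probes ignore. Establish its source by knockdown.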